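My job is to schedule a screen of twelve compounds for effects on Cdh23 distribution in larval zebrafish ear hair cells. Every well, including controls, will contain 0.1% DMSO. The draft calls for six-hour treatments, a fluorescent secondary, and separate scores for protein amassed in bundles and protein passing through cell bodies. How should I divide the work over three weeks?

Solvent effects are the obvious objection, but DMSO is matched throughout. More troubling is that one score follows a small, transient population of molecules. If an assay can't pick that up in untreated samples, nothing that shrinks it can become a hit. A compound could drain the cell bodies while the bundles stayed bright, and I'd spend three weeks filing it as inactive.

Ordinary conjugated secondaries reveal bundle Cdh23 but can leave normal cell bodies blank, so week one goes to establishing amplification. I'll start with biotinylated secondary at 1:250 overnight, then 25 minutes of avidin-biotin-peroxidase and 20 minutes of fluorescent tyramide at 1:50. I want vehicle-treated cell bodies well above no-primary and Cdh23-deficient controls, with the reaction short of its plateau. Weeks two and three can each take six compounds, with conjugated staining for bundles and identically timed tyramide development, including fresh vehicle controls, for cell bodies.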